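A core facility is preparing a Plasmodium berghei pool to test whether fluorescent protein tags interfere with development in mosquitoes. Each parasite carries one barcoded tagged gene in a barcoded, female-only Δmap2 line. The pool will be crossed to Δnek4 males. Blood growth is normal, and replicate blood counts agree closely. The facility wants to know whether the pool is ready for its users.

**What would approving it now get wrong?**

It would treat healthy blood growth as proof that Δmap2 is neutral after fertilization. Its barcode can decline and fluctuate in oocysts and sporozoites, confounding judgments about tags.

**What should the facility measure?**

It should pilot the cross and calculate background/(background + target) reads for each blood, midgut and gland replicate. Neutrality predicts 50%, with scatter resembling blood.

**What if the mosquito values are low or erratic?**

It should rebuild the pool, preferably in Δhap2. Evidence for that choice is sparse, so it should repeat the check.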